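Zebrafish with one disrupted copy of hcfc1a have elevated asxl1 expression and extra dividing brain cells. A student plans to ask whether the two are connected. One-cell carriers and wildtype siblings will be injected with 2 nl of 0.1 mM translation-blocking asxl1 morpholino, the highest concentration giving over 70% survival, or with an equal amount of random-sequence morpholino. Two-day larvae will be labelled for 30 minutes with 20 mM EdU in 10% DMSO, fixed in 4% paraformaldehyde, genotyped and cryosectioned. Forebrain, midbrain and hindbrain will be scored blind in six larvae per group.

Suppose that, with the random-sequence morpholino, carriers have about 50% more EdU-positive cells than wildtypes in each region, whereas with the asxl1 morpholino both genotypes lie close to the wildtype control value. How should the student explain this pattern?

Let's start with the dose. Two nanolitres at 0.1 mM is 0.2 pmol, or roughly 1.7 ng, an ordinary morpholino amount. Spread through an embryo of roughly 0.2 µl, that gives about 1 µM, or a hundred billion molecules, far more than the target transcripts. Morpholinos are stable and generally still work at two days, so we shouldn't expect the supply to run out.

Could injection injury or general toxicity erase the excess? We are near the survival limit, so it's a fair question. But if we set control wildtypes at 100, control carriers score 150 despite the same needle and morpholino load. Toxicity peculiar to the asxl1 sequence would have to remove a third of the carriers' labelled cells. Acting generally, it would also take wildtypes to about 67, and we see them near 100. Selective toxicity to carriers remains possible, but is a less economical explanation.

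Could the labelling impose a ceiling that makes the groups converge? EdU at 20 mM is far above the micromolar levels cells need, allowing for limited penetration, and 30 minutes is short against a cell cycle of several hours or more. We are therefore taking a snapshot of S phase. More directly, the same assay reaches 150 in control carriers, so it isn't saturating at 100.

The student should read this as suppression of the carrier phenotype by asxl1 knockdown. Most likely, losing one hcfc1a copy raises asxl1 expression, and that excess is needed for the extra S-phase cells in all three regions. Wildtypes change little because partial knockdown leaves enough protein, or because baseline proliferation depends little on it. This supports asxl1 acting downstream of hcfc1a, without showing direct regulation or that extra asxl1 alone is sufficient. Crossing in an asxl1 mutant allele would independently confirm the connection.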